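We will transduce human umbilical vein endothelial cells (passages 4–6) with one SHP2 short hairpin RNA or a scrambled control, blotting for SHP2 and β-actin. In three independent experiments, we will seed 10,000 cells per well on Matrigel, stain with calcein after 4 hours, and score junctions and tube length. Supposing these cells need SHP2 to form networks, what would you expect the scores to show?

I first think about what four hours on Matrigel measures. The cells attach, spread, migrate and join into cords, and SHP2 supports the growth factor and adhesion signalling behind those movements. If the cells need it, a substantial knockdown should leave more isolated cells, clumps and short stubs. Calcein will show these as well as the connected cords, so the scoring should capture the difference.

My main hesitation is the single hairpin. It could silence another gene or stress the cells, and a scrambled sequence does not control for its particular off-target effects. To change the expected result, though, such an effect would have to promote network formation enough to offset the loss of a required protein. That is unlikely, since nonspecific stress generally makes networks worse. It could exaggerate the defect, and it limits how firmly I could attribute the result to SHP2, but it gives me no reason to predict a different direction.

I also wonder whether slower growth after knockdown could simply leave fewer cells to build the network. Equal numbers are seeded, however, and four hours is a small fraction of a division cycle lasting roughly a day. Proliferation should contribute very little, provided the 10,000 cells are counted as viable cells.

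I would therefore expect fewer junctions and a shorter total tube length with the SHP2 hairpin, with fragmented networks beside the better-connected mesh of the scrambled control. The blot should show reduced SHP2 relative to β-actin. The size of the drop will depend on knockdown depth, and residual protein will probably allow some cords to form. A second hairpin or rescue with hairpin-resistant SHP2 would strengthen the attribution, while the prediction stays the same.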